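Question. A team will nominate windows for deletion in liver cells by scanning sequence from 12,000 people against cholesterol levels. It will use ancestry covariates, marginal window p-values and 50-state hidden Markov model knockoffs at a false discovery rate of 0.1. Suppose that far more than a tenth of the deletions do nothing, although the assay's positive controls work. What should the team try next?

Model answer. Selection here compares correlated candidates, each tested in isolation, with manufactured negatives. Isolated tests inherit effects from correlated causes. Unless the negatives inherit equally, they are too easily beaten and the error estimate is too low.

Windows merely linked to cholesterol variants may therefore crowd the list, and the team could wrongly blame its cell model, although inactive deletions alone can't decide this.

Probably because of such unequal inheritance, this generator can exceed its target with marginal scores despite having 50 states. Discarding rare variants won't cure it, since common ones are affected too.

The team should regenerate its knockoffs by sequential regression, which has simulation support for holding the target. It should then run both generators with the same score on hundreds of traits simulated from its genotypes with known causal variants. The next deletions should come from a combination whose false fraction averages 0.1 or less, with tightly linked variants interpreted together.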